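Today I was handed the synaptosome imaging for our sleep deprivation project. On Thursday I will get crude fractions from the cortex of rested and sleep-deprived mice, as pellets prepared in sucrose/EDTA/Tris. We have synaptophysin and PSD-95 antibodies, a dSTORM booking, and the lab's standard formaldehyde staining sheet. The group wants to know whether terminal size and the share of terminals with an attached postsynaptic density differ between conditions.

Each object I image will have spent time floating among other particles, and anything it sticks to will look like part of it. That could inflate both size and pairing. Formaldehyde causes such sticking even when used briefly, cold and with glycine, probably because it never quenches completely. I cannot filter my way out afterward, since two unrelated fragments can look just like a synapse. I will therefore use EGS, ethylene glycol bis(succinimidyl succinate), whose leftover reactive groups can be permanently inactivated.

Unfixed particles aggregate too, so I need everything ready in advance and no extra spins.

1. I will treat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, wash three times in water, and dry them.
2. I will make fresh 100 mM EGS, or 45.6 mg/mL, in dry DMSO.
3. I will remove the Tris buffer, which would consume EGS, resuspend in ice-cold PBS, and make one pass through a 27-gauge needle.
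4. I will add the stock at 1:40, giving 2.5 mM, and wait 10 minutes.
5. I will quench for 30 minutes at 4°C with 50 mM glycine, pH 7.0.
6. I will give the negative particles an hour to bind the positive glass, without centrifuging, and rinse twice with PBS.
7. I will permeabilize for 10 minutes in 0.05% Triton X-100, block and stain, confirming that our antibodies still work.

The case for better dispersion is only qualitative, so I want brightfield sizes to match an unfixed aliquot plated equally densely. I will also plate a dilution series and pick a sparse loading, since pairing that climbs with density suggests chance neighbors.

Neither test reveals aggregates that were already there. For those, I will costain VGLUT1 and VGAT in both conditions. They mostly mark different terminals, so if double positives are common, I must improve the handling before reporting any sleep effect.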